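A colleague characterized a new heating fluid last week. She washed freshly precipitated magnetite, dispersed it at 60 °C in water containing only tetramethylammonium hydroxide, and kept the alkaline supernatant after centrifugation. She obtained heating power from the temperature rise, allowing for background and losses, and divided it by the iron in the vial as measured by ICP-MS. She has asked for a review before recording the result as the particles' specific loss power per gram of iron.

Most people would start by dividing power by assayed iron, as she did, and here that is correct. It becomes misleading after warm citric acid treatment, which can shift much of the iron into dissolved or ultrasmall forms that scarcely heat. The denominator must then come from the fluid's spontaneous magnetization. Her only dispersant was a base that does not etch magnetite in this way, so the assay fairly represents the particles. She can record her value as calculated, together with the coil's frequency and field amplitude, without further measurements.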